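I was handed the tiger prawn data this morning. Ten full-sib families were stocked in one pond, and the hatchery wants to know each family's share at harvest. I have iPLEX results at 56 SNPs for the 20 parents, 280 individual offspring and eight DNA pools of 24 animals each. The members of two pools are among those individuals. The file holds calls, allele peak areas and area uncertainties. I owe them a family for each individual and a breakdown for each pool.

What matters most is taking the uncertainty off each area before I compute anything else: x = area_A − uncertainty_A and y = area_B − uncertainty_B, for every animal and pool. I would be tempted to use those columns only as a filter, but absent alleles often pick up small areas that smear homozygotes inward. Subtracting can tighten them markedly and should leave heterozygotes nearly where they were.

I'll treat x + y below about 3 as missing, tuning that on the uncalled assays and keeping any with decent signal. Leftover negatives become zero. Then p = atan2(y, x)/(π/2), in radians.

From all called animals I need each genotype's mean and standard deviation at each SNP. Since a gain in assignment accuracy is unproven, I'll at least confirm tighter clusters by plotting sqrt(x² + y²) against p before and after subtraction.

For individuals, I'll evaluate the three normal densities at p and normalise them into genotype probabilities for parentage. I'll also rerun with a 1% genotype error rate, because tight clusters let one conflicting SNP overturn a family. Neither model is known to be better, but I should allow for error if heterozygotes sometimes lose a peak.

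For pools, I'll interpolate linearly through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), clamping outside. A heterozygote-only correction would miss a BB cluster sitting near 0.75. My two known pools will test the frequencies, especially for rare alleles that subtraction might erase.

Last comes nonnegative least squares of pool frequencies on each family's parental mean frequencies, rescaled to sum to one. Each SNP's weight is the squared Welch t-statistic between the clusters bracketing the pool's p, since better separation predicts smaller errors. With 56 SNPs, I'll describe the shares as rough.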